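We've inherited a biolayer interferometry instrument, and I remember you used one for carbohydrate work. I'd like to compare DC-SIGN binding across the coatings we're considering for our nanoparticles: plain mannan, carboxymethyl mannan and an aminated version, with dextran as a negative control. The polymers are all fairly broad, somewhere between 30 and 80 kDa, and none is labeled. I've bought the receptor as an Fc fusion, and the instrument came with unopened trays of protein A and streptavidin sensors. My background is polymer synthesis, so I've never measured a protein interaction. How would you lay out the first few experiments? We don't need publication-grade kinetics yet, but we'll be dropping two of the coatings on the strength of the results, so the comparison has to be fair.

I'd capture the receptor on protein A sensors to see what binds, then make the decision with a competition assay. Direct signals depend on polymer size and charge, so the biggest response needn't mean the best ligand.

Use 20 mM HEPES, pH 7.4, with 150 mM NaCl, 2 mM calcium chloride, 0.1% BSA and 0.02% Tween 20. Soak sensors for ten minutes, load receptor at 5 to 10 µg/mL to about 1 nm, and let the baseline settle. Start with plain mannan in threefold dilutions from 100 µg/mL, allowing five minutes each for association and dissociation at 1,000 rpm.

Next, run all four polymers, subtracting a buffer-only sensor and sensors loaded with an unrelated Fc protein. Real binding should disappear in EDTA. Watch the aminated mannan particularly, since cationic polymers stick nonspecifically. Dextran may bind weakly, so add galactose as a negative competitor later.

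For the ranking, load biotinylated mannan onto streptavidin sensors and dip into roughly 20 nM receptor preincubated with each polymer dilution. Compare IC50s in µg/mL across three independent runs, treating twofold differences as ties. Skip KD fitting, which is misleading for broad, multivalent polymers.

Before dropping anything, check close contenders on particles, because surface density can change the order. Dialyze all the polymers alike, too, as leftover reagents can skew the comparison.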